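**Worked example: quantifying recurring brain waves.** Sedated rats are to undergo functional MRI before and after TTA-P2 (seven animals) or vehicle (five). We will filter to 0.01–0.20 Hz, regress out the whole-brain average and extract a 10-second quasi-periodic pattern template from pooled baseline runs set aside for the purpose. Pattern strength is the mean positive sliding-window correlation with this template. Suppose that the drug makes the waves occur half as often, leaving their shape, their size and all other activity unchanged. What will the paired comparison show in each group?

Picture the template sliding along a run. Whenever a wave passes we get a correlation peak, and between waves we get smaller, chance correlations. If we remove half the waves, the surviving peaks stay about as tall, but more of the run is background.

Does the template favour the before scans for some reason besides the drug? If we had built it from those very scans, it would fit some of their noise, and both groups could show a spurious drop. Here it comes from separate baseline runs, so neither side of the comparison has that advantage. Any general resemblance to early-session activity would show up in the vehicle animals, and we have supposed that other activity stays unchanged.

Next, does whole-brain regression treat both periods alike? Not exactly, because the waves contribute to the global average, so making them rarer can shift the regression weights and slightly alter what remains of each wave. To cancel the effect, though, that shift would have to improve the template match enough to make up for losing half the events. With wave shape, size and background unchanged, that is unlikely.

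Finally, our measure has a floor. Filtered noise correlates positively with the template about half the time, so even a run with no waves scores above zero. As a rough illustration, if background gives 0.08 and waves lift the score to 0.16, halving their number might leave about 0.12. We are averaging all positive values, rather than only the heights of detected peaks, so the score still responds to how often waves occur.

We should therefore see pattern strength fall after TTA-P2 and show no systematic change after vehicle. The fall will probably be less than 50%, so we should not read it as the percentage of waves lost. Counting correlation peaks above a fixed threshold would estimate that more directly.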